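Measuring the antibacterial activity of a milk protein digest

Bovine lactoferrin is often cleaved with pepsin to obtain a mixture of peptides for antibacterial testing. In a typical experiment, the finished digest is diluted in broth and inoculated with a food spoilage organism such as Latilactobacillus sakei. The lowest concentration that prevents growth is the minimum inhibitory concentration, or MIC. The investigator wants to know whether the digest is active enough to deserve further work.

End the digestion by raising the pH to 8.0 with 1 M NaOH, in place of the conventional 15 min at 80 °C. With at least one strain of L. sakei, the heated preparation needs roughly twenty times the concentration to prevent growth, which is enough to make an active digest look worthless.

Dissolve lactoferrin at 5% (w/v), adjust it to pH 3.0, and add porcine pepsin at 3% of the protein mass. After 4 h at 37 °C, add the NaOH gradually, with stirring, until the pH reaches 8.0, where pepsin is inactive. Note the final volume for calculating concentrations. Because neutralization produces salt, prepare a blank containing the same enzyme and salt. Assay twofold dilutions of both, and test the whole digest before fractionating it, since filtered fractions can be far weaker.

The heat stability of lactoferricin, the best-known antibacterial peptide in the mixture, does not guarantee that the whole digest tolerates heating. Heat may damage something, or raising the pH may enhance activity. The cause is unsettled, but the choice of stop is the same either way.

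The advantage has been shown for one L. sakei strain in broth, so other organisms, proteins, proteases and real foods need their own comparison. Where heating is required, divide a digest and take half to pH 8.0. Heat the remainder at 80 °C for 15 min, cool it, and match the pH, salt and volume. Compare MICs across independent digests, confirming that the unheated half inhibits and the blank does not. Agreement within twofold permits heating followed by pH adjustment for that organism. If the heated half requires four times as much or more, retain the pH stop.

Any digest rejected after a heat stop should be made again, stopped with NaOH and retested.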